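The salt in a leakage assay can decide the result

Calcein leakage assays often use external NaCl to balance the osmolarity of dye trapped inside vesicles. When nanoparticles trigger release and the salt-only blank stays flat, it is tempting to blame the particles alone. That inference is unsafe, because the blank cannot reveal a joint effect. In fluid phosphocholine vesicles, citrate-stabilised gold and NaCl together cause rapid leakage, whereas either alone causes negligible release.

Repeat the assay without NaCl, which in this system reduces leakage to a negligible level. Sucrose is a workable non-ionic replacement. For vesicles holding 50 mM calcein in 3 mM citrate at pH 6.5, remove free dye by gel filtration into 500 mM sucrose with 3 mM citrate. Start with 250 μM lipid, and run one vesicle batch in both sucrose and your usual saline, such as 100 mM NaCl, each with and without particles. Follow triplicate wells at 494 nm excitation and 514 nm emission. Then add 10% (v/v) Triton X-100 and read maximum fluorescence after 30 minutes. Subtract the corresponding particle-free control and normalise to that maximum.

Why salt matters is unsettled. One possibility is that ions stiffen the bilayer, so adsorbing gold opens transient defects instead of bending it. Alternatively, charge screening may promote leakage by making gold aggregate or adhere more strongly, perhaps helped by osmotic mismatch. The NaCl-free repeat reveals dependence on the medium whichever explanation is right.

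To separate ionic from osmotic effects, match both media to the measured internal osmolarity: particle-induced leakage only in NaCl indicates salt dependence, while leakage in both shows that added salt is unnecessary. If neither leaks, check particle dose, binding and the Triton response.

The joint effect is established for 10 nm citrate-stabilised gold. In sucrose, gold from 5 to 60 nm causes negligible leakage from DOPC and POPC vesicles, and neither dye quenching nor protection by sucrose explains this. A lack of leakage does not mean a lack of interaction: in low salt, smaller particles bind and, judging mainly from stained electron micrographs, bend the membrane, although 50–60 nm particles rarely bind. Treat salt dependence as an open question for other particle sizes, coatings, ions and salt concentrations, and for charged or gel-phase lipids, protein-containing media and cells. Sucrose medium lacks physiological ionic strength, and saline results remain valid measurements of the combined effect.

By default, run leakage assays with and without NaCl, and report each result as a property of the particles in that medium.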